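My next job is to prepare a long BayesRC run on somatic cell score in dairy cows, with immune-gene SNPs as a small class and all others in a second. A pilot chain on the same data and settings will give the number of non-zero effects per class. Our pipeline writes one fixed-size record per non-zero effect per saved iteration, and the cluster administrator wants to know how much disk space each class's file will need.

The second class may well show thousands of tiny effects. If I were using them to argue that immune genes miss part of the trait, I would first need matched simulations, because BayesRC can fit that many outside an annotation holding all the causal variants of a simulated cattle trait.

But I am being asked about disk space. The pipeline writes a record whenever the sampler makes an effect non-zero, whether or not the SNP is causal. The fitted count is exactly the quantity I need, and the pilot measures it directly. Adjusting it towards some biological truth would only give me the wrong file sizes.

So I can take the counts as they come. For each class, I'll use the pilot's mean non-zero count after burn-in, multiplied by the bytes per record, the number of saved iterations and the number of chains. I'll add our normal headroom and send the administrator those two figures.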